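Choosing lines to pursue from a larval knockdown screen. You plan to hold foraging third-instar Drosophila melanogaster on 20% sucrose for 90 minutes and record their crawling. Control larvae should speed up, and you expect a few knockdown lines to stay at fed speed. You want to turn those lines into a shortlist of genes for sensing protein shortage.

**Problem:** A shortlist based on speed may contain genes for thirst. This treatment roughly doubles drinking, and 15 minutes on water brings crawling back to about normal with no protein supplied. Thirst probably drives the speed, although sugar removal or handling could explain the recovery.

**What to do:**

1. Before ranking lines, split a sucrose-treated batch of your control genotype between water and fresh 20% sucrose for 15 minutes. Rinse both briefly and identically, and track them beside equally handled fed larvae.
2. Read slowing on water alone as a sign that the screen reports water balance or sugar load. Slowing in both halves points to handling or time. If neither slows, try giving protein back.
3. For the controls and each candidate, measure water and yeast intake in separate 15-minute dye assays.
4. Include complete food containing 20% sucrose. Yeast intake stays normal on it, which ties the extra appetite to missing nutrients.

**Decision:** Build the protein shortlist from lines that lose the extra yeast appetite. Keep lines that change only crawling or drinking on a separate list.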